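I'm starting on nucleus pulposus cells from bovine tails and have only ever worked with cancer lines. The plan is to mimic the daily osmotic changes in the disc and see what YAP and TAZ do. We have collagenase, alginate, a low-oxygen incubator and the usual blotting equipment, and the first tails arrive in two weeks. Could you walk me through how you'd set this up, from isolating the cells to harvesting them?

I'd put freshly isolated cells into alginate beads, since expansion on stiff plastic activates YAP/TAZ and changes the phenotype. Order Pronase now, check that your antibodies recognize bovine proteins, and use the first tails for practice.

Dissect on the day of slaughter, taking only the soft center of each disc. Mince, digest in 0.2% Pronase for an hour, then in about 0.025% collagenase II overnight at 37°C. Strain at 70 µm, wash and check viability. Suspend at 2 to 4 million cells/mL in 1.2% alginate, drip into 102 mM calcium chloride, and rinse after ten minutes.

Let them recover for five to seven days in low-glucose DMEM with 10% serum and antibiotics, at 2 to 5% oxygen and 400 mOsm/kg. Then try 16 hours at 500 and 8 hours at 400 for three days. Adding 50 mM NaCl gives nearly 100 mOsm/kg, but measure it. Include constant low and high controls with identical changes of pre-equilibrated medium, because fresh serum activates YAP. Use at least three animals.

Don't enlarge the step to boost a faint signal, since a rise of about 100 mOsm/kg can lower YAP phosphorylation while 200 or more tends to raise it. That pattern is uncertain, especially with NaCl in primary disc cells, so pilot steps of 0, 50, 100, 200 and 400 for 20 minutes.

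Harvest before a switch, then 20 minutes, 1 hour and 4 hours after. Dissolve beads in cold 55 mM citrate with phosphatase inhibitors, matched to the treatment osmolality, then spin and lyse in SDS buffer. Budget half a million cells per sample for phospho-YAP, YAP and TAZ. Yields are low, so request several tails.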